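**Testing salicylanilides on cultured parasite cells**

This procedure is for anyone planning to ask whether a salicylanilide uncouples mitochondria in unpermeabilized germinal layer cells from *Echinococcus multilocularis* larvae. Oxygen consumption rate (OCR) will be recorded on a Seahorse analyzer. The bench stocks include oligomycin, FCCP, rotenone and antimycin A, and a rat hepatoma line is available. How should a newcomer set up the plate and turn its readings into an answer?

Automatically subtracting the rate left after rotenone and antimycin can make respiring cells look inactive. In these cells, the pair can leave OCR unchanged although FCCP stimulates and depolarizes the mitochondria. The effect is unexplained, thinly documented and established only in strain H95, so check your batch.

1. Load cells equivalent to about 100 µg protein per well in Seahorse DMEM with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Include cell-free wells to measure background.
2. Verify the block, because everything else depends on it. Give FCCP-stimulated cells vehicle or inhibitors at the usual and tenfold doses, recording for one hour. Give hepatoma cells the same stocks to expose technical failures.
3. Choose the analysis. A lowered, clear plateau that an uncoupler cannot raise permits standard subtraction at that dose and time. If neither cell type responds, replace stocks and check the injection. If only hepatoma cells respond, omit subtraction and use steps 4 and 5.
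4. Add 1.5 µM oligomycin to stop ATP synthase, then candidate, 0.5 µM FCCP or matched DMSO in separate wells. Titrate each compound, with FCCP at 0.05–1.6 µM, because equal peaks need not mean equal potency.
5. Calculate (OCR after − OCR before) / OCR before around the last injection, and compare with DMSO. The denominator must be well above background. It retains any non-mitochondrial consumption, so absolute mitochondrial respiration remains unknown.
6. Check membrane potential, since a rise alone does not prove uncoupling. Incubate for one hour with 10 µM candidate, 10 µM FCCP or matched DMSO, and also with the OCR concentration, which may behave differently. Stain for 30 minutes with 0.1 µM TMRE. Do both at 37 °C under nitrogen.
7. Wash three times, image, and divide each aggregate's integrated fluorescence by its area to allow for size.

Record a compound as an uncoupler at concentrations where OCR rises and fluorescence falls.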